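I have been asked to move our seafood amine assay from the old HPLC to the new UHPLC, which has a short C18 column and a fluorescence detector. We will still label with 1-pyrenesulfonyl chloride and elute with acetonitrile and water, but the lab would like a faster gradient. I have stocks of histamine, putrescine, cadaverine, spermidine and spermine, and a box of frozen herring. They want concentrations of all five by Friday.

A rushed report matching five peaks to five amines could miss much of the histamine signal and credit some of it to cadaverine. The four linear amines give one peak each, but fully labelled histamine can give three, far apart, all with excimer fluorescence and the same mass. They are probably isomers, so I cannot count on more reagent to remove them. The evidence is limited, and I need to establish the pattern on this column.

1. I will label at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, then quench with proline. Reaching pH 10 would cost me signal.

2. I will excite at 350 nm and detect near 486 nm, selecting for products with several pyrenes.

3. Most importantly, I will inject each amine alone and compare the entire gradient with a reagent blank. Each candidate must grow with concentration and show excimer emission. If I can borrow the mass spectrometer, I will look for doubly labelled histamine near m/z 640. A missing label subtracts 264.

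4. I expect two early histamine peaks and another just after cadaverine, where a fast gradient could hide it. That pair needs a resolution of at least 1.5, even if the run gets longer.

5. I will add all confirmed histamine areas in every standard and sample. Relying on one sacrifices signal and introduces bias whenever its share changes.

6. I will compare calibration slopes in spiked herring and pure standards, since external calibration can read severalfold low and an internal standard may not fix that. If they differ, I will use standard addition before extraction and divide intercept by slope.

7. I will check recovery with independent spikes, because roughly a third of the histamine may still go missing.

My first job is therefore to make up a vial of histamine alone.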